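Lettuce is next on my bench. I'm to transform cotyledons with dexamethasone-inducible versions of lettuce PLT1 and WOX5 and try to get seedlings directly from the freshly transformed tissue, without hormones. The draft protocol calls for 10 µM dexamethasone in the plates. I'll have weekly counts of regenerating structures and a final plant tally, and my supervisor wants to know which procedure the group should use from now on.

The draft is reasonable, since dexamethasone medium does give occasional complete seedlings in this material. Still, I remember what happens in stable tomato lines. Inducer everywhere brings masses of globular structures that get stuck, while inducer confined to alginate beads brings fewer embryos that can grow up. Whether beads help lettuce is an open question, so I'll compare before changing anything.

I'll share matched explants from one transformation among continuous medium, a seven-day pulse on it, and beads, using 10 µM each time and several plates per treatment. Beads with only solvent will be my baseline. Making them means dripping 1.6% alginate into 1% calcium chloride, equilibrating in liquid medium, and then loading. They go on the upper surface of explants on inducer-free plates.

Those weekly counts could flatter a treatment that stalls, so rooted plants per explant will decide. The result won't tell me anything firm about mechanism.

If nothing rises above baseline, I'll check that the transgenes are being induced. If continuous medium is clearly above it and isn't clearly outdone, the draft stays. Otherwise, I'll write in beads or the pulse, whichever does better.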